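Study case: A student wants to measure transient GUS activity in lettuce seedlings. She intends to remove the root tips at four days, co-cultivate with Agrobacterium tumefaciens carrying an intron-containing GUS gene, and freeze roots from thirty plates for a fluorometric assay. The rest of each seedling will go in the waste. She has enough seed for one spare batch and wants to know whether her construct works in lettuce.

**Question 1. Wounding the root is meant to help gene delivery. Why doesn't that justify keeping only roots?**

A wound can improve the overall result without being the place where expression shows up. This happens in three- to five-day-old ice plant seedlings infected with strain EHA105 carrying pBISN1. A larger share of them stain for GUS when the root tip is removed, but their roots remain unstained. The cotyledons are the main site, and the hypocotyl stains less often. If lettuce behaved similarly, the student would be binning her useful tissue and might blame a sound construct for the empty readings.

**Question 2. Should she simply freeze cotyledons instead, and how should she use the spare batch?**

Cotyledons are a sensible first candidate, but the ice plant staining pattern has not been established for lettuce or for enzyme assays on extracts. She should compare organs before committing thirty plates.

First, she infects the spare batch exactly as she will the main one, at the same seedling age. Second, after washing and recovery, she dissects it into cotyledons, hypocotyls and roots, keeping the three apart. Third, she weighs out equal amounts and extracts them in the same way, so that a bulkier organ gains no advantage. Fourth, she runs her intended fluorometric assay on each extract and finds the strongest reporter signal. Her GUS gene suits this test, because bacteria that survive the wash cannot remove its intron and so cannot make the enzyme.

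**Question 3. Suppose the roots read no higher than background, the hypocotyls read a little higher, and the cotyledons read much higher. What follows?**

The construct works in lettuce. The negative root sample is no evidence of failed transformation, and it gives her no reason to reclone. She should retain her infection procedure, including the root cut, and freeze cotyledons from the thirty plates.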